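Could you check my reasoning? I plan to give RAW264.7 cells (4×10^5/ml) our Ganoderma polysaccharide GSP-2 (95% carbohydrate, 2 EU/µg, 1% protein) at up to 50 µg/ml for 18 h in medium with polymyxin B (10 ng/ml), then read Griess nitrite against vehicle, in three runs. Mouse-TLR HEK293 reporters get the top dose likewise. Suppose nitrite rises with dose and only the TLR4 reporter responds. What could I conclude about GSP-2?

If I imagine wrongly crediting GSP-2 despite clean vehicle wells and three consistent runs, the step I haven't checked is whether polymyxin B actually neutralised the endotoxin. Vehicle contains none of the contaminant, so it cannot tell me.

At the top dose, 2 EU/µg gives 100 EU/ml, or roughly 10 ng/ml lipopolysaccharide. RAW264.7 cells and TLR4 reporters can respond at around 1 ng/ml or less, so I would need well over 90% neutralisation. Yet 10 ng/ml polymyxin is only about an equal mass, at a concentration too low for efficient binding. The usual dose is 10 µg/ml, a thousand times higher. Glucans can inflate a Limulus reading, but I can't assume that happened here. Active endotoxin probably remains, and it would give exactly this rising nitrite and TLR4-only response.

I could therefore conclude that the preparation contains a TLR4 agonist and induces nitrite, but not that GSP-2 is responsible. I would check whether the polymyxin unit is a typo, then repeat at 10 µg/ml with 100 EU/ml lipopolysaccharide, with and without polymyxin, to demonstrate blockade. I would also test endotoxin-depleted GSP-2, verified by a glucan-insensitive assay. Activity surviving both would support the polysaccharide itself.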